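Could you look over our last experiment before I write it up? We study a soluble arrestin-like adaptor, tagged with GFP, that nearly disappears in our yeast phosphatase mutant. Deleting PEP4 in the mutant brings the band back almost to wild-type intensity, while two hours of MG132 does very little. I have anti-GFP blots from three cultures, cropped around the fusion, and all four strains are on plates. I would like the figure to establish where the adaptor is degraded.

The customary reading is that Pep4 dependence plus MG132 resistance means vacuolar degradation, but even nearly complete rescue can occur with no sign of vacuolar entry. Losing vacuolar proteolysis might shift amino acid pools and TORC1 activity, removing a destabilizing phosphorylation. That mechanism is untested, so check your own strains.

1. Most importantly, stain all four with CMAC and quantify GFP inside and outside the vacuole. Direct degradation predicts filled vacuoles in the double mutant.
2. Examine the uncropped blots near 27 kDa. Free GFP / (free GFP + intact adaptor fusion) should increase in the phosphatase mutant, alongside luminal fluorescence, and drop upon PEP4 deletion. An endocytosed GFP-tagged transporter provides a positive control.
3. Run extracts with and without lambda phosphatase. A faster rescued band that matches the treated form suggests altered signaling.
4. Verify MG132 on a known proteasome substrate.

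If you find both vacuolar accumulation and Pep4-dependent cleavage, make the vacuolar claim. If the adaptor returns to the cytoplasm, write that its loss depends on vacuolar protease function, possibly indirectly.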